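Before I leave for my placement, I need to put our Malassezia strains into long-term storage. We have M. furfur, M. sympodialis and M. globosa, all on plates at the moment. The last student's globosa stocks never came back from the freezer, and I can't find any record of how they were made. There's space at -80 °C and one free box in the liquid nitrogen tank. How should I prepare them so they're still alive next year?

I'd freeze dense suspensions in glycerol and split them between both stores, giving globosa priority in the nitrogen. It is the most fragile of the three and survives poorly in a fridge or at -20 °C.

1. Subculture onto fresh modified Dixon or Leeming and Notman agar at 30 to 32 °C, bagged to keep it moist. Allow three to four days for furfur and sympodialis and about a week for globosa. Check purity, and harvest before the cultures age.
2. Suspend several loopfuls in modified Dixon broth with 15 to 20% glycerol until milky. Globosa clumps, so break it up gently against the tube wall.
3. Dispense 0.5 ml into at least six cryovials per strain, so each is thawed only once.
4. Cool at about 1 °C per minute in a freezing container at -80 °C overnight, then move half to the nitrogen, preferably the vapour phase.
5. After a week, thaw one vial per strain from each store quickly at 37 °C and plate heavily on fresh lipid medium at 30 to 32 °C. Give globosa two to three weeks before calling it dead.

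Keep the plates subcultured until that test passes. If you leave too soon, or globosa recovers poorly, ask a colleague to passage it every two weeks and refreeze. Leave the method and box positions in writing, noting that none will revive on plain Sabouraud.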